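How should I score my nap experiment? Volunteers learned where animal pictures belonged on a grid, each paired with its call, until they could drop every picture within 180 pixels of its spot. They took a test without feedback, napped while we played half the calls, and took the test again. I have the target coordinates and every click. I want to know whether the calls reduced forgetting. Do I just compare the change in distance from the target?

Best answer: Make your main score the distance between each picture's pre-nap and post-nap clicks: sqrt((x_post − x_pre)² + (y_post − y_pre)²). Your generous tolerance lets people learn a slightly wrong spot, and that is presumably what the call reactivates. A click can move far around the target without getting farther from it, so target distance can hide stabilization even after baseline adjustment. Subtract each volunteer's mean cued movement from their mean uncued movement, and test against zero. Report target distance too, since stable memories can be wrong and the gain in sensitivity remains tentative.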